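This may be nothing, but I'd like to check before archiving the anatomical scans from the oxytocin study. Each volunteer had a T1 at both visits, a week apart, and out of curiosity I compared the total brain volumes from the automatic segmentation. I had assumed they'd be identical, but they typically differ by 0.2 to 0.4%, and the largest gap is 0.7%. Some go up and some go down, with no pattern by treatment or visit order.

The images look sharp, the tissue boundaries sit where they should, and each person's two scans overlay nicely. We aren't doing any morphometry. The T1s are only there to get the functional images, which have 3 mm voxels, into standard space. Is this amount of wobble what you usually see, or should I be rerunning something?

That amount of wobble is normal, and there is nothing to rerun. Differences of a few tenths of a percent are typical when the same person is scanned twice and segmented automatically, and 0.7% as your largest gap is unremarkable.

The numbers never match exactly, for a few ordinary reasons:

- Head position changes between visits, which slightly alters gradient distortion and the intensity pattern from the coil.
- Noise and tiny movements shift how voxels at tissue boundaries are classified.
- The brain itself changes volume a little with hydration and time of day.

You have already done the checks that matter: the images are sharp, the boundaries are right, the pairs overlay, and the differences don't follow treatment or visit order. For scale, a 0.7% change in volume is about 0.23% in length, or roughly 0.4 mm along the whole brain. That is negligible for getting 3 mm functional voxels into standard space.

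Keep your existing registrations and archive both T1s for each volunteer. It is worth adding a line to the README with the segmentation software version and the range you found, so the next curious person doesn't have to repeat the exercise.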